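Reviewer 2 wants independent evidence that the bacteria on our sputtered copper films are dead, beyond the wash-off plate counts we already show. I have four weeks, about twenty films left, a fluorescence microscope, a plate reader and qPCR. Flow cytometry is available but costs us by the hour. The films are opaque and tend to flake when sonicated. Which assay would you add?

I'd add live/dead staining directly on the films, using SYTO 9 and propidium iodide, backed by a regrowth test that starts with direct agar contact. Staining addresses the likely objection that live cells stayed attached, and opacity doesn't matter with epifluorescence. Agar contact checks for copper-injured cells, which may die during wash-off yet recover on gel.

1. Use four films to pilot staining and check background. Copper can quench fluorescence, so confirm that alcohol-killed cells show red on a film.
2. Use nine films for three independent cultures at time zero, midway and your kill time, with live and killed controls on uncoated substrate.
3. Stain for 15 minutes in the dark in saline, at roughly 5 µM SYTO 9 and 30 µM propidium iodide. Avoid rinsing cells away, add a coverslip and image ten random fields promptly.
4. Use three more films for regrowth. After exposure, press each gently onto nonselective agar, alongside uncoated controls. Then immerse each in neutralizing broth, remove to ample fresh medium, and incubate the plates and both broths for several days. Spike another with under 100 CFU to show that leached copper permits growth, leaving three spare.

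Staining shows membrane damage and only resolves about two logs of killing, and double-stained cells may just be injured, so regrowth supports the stronger claim that no cells recover. If contact counts far exceed wash-off counts, report both separately and soften the claim.

If the films spoil the imaging, stain washed-off cells on a black membrane filter and rely on regrowth for those left behind. I'd skip flow cytometry and PMA-qPCR, since flakes complicate the former and copper can damage DNA and inhibit the latter.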